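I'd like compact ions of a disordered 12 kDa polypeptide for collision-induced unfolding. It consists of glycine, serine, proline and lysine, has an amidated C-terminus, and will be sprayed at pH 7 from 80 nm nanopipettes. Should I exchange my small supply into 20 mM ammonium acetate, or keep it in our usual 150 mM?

With a buffer in such vast excess, it's fair to ask whether it does more than carry the sample. Plentiful ions weaken electrostatic forces, so they can undo any shape that depends on them. When a disordered chain is drawn together by oppositely charged regions, raising ionic strength opens it and yields more highly charged, extended ions. Such proteins need dilute buffer.

That requires both signs of charge, however. Your chain has no acidic residues, and amidation removes its only carboxylate. Its lysines repel one another, so screening should, if anything, let it contract. An exchange would spend scarce material to protect an attraction that isn't there.

Keep the usual 150 mM ammonium acetate. Spray with gentle source settings, record mobility across the charge states, and take an intense, low-charge ion with a compact profile as your precursor.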